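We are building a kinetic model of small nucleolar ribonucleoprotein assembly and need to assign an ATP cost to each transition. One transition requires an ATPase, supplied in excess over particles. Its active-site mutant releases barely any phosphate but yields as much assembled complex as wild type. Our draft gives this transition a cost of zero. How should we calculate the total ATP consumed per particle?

The total depends on that zero, so derive it first. Each cleavage produces one phosphate group, giving:

ATP split = free phosphate + retained phosphate.

Your assay measures only the first term. If each mutant cleaves once and keeps its products, N particles carrying one enzyme each consume N ATP while releasing nothing. Costs of zero and one therefore both fit.

Run the transition with alpha-labelled ATP, denature, and measure total ADP, including the formerly bound pool. Subtract enzyme-only and particle-only backgrounds, then divide by particles converted. Meanwhile, carry both costs through the model.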